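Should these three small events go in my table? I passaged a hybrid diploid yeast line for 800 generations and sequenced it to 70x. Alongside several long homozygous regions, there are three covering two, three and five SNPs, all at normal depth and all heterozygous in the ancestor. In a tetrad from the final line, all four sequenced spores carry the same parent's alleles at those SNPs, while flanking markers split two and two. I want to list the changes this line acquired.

A table that dropped those three for being small would be missing three real events. Include them.

Small tracts are a concern when the only evidence is the diploid's genotype calls. Adjacent SNPs share reads and alignment errors, so a few heterozygous sites can look homozygous together even at 70x. With that evidence alone, you would normally count only runs of ten or more SNPs and leave the others unconfirmed.

Your spores settle the matter, though. Had the line remained heterozygous at those positions, you would expect 2:2 segregation, or occasionally 3:1 after meiotic conversion. You have 4:0 in haploids, which are easier to genotype, and the 2:2 flanks show that both homologs were passed on. Normal depth also argues against a deletion.

Go ahead and tabulate them as you would any loss-of-heterozygosity tract. Give the chromosome, retained parent, SNP count, minimum span between the outermost homozygous markers, and maximum span between the flanking heterozygous ones. Label them as short tracts confirmed in spores, with their own subtotal, so readers can see what supports them.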